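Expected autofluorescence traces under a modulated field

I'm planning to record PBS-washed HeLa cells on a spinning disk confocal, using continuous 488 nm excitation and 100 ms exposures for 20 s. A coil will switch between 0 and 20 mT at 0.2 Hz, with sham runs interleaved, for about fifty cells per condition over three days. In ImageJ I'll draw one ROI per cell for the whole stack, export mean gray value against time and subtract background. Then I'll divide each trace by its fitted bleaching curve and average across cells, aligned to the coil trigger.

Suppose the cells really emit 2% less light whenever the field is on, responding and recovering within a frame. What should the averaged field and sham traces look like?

Each cell keeps one ROI for the whole stack, which settles whether exporting mean gray value instead of summed intensity could distort the decay. The sum is just the mean multiplied by a constant pixel count, and that constant cancels when you divide by the fitted bleaching curve. The two would differ in shape only if the ROI area changed between frames, so your means preserve the full 2% response.

The averaged field trace should be a square wave with a 5 s period, giving four cycles in 20 s. With equal on and off times, each plateau lasts 2.5 s, or about 25 frames. It steps down within a frame when the field comes on and back up when it goes off. A bleaching curve fitted to all frames runs between the two levels, so expect about 0.99 with the field on and 1.01 with it off.

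The sham trace should be flat at 1.00, with no steps at the trigger. In both, averaging fifty cells reduces independent noise roughly sevenfold.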